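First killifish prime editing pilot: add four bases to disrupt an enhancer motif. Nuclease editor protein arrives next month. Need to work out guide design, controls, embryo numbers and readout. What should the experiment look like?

I'd test a homology-bearing pegRNA at each of two cut sites, using amplicon sequencing to choose a winner. I'm assuming turquoise killifish and borrowing starting conditions from zebrafish. There, a short homology arm tends to give several times more exact insertions than an armless springRNA, probably because annealing guides the repair. Killifish may differ, so add a matched springRNA at one site if eggs allow.

- Sequence the enhancer in your strain, then choose guides cutting within the motif core. Check that the insertion disrupts recutting without creating another binding motif.
- Start with a 10 to 13 nt primer binding site. Template the four bases plus about 13 nt of homology for the pegRNA, or just the four bases for a springRNA. Order all guides with protected ends.
- Assemble roughly 500 to 750 ng/µl protein with a slight molar excess of guide, and inject about 1 nl into the single cell.
- Inject about 50 embryos per design across two or three collections. Include uninjected siblings and editor with an ordinary sgRNA to check cutting.
- Incubate at your usual temperature and sequence 16 to 24 individuals per group at four to seven days, using a 200 to 250 bp amplicon. Score exact insertions, imprecise insertions, other indels and survival separately. Rank designs by exact insertions out of all reads, since a design can look cleaner among edited reads without yielding more.

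Use this month to test spacers with ordinary Cas9 and practise on the tough chorion with short, stiff needles. A few percent exact insertion justifies raising fish. Below that, try Cas9 with an oligo donor. Keep motif deletions too, as they make useful independent alleles.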